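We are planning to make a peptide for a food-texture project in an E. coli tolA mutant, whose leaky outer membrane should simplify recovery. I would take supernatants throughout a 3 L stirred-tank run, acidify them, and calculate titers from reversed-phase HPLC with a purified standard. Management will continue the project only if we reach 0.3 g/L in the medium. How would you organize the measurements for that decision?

A low HPLC reading could wrongly end this project. Acid treatment plus HPLC often misses nearly all extracellular CASPON-SST peptide in E. coli reactors with strong Lpp knockdown, so check your related system, even if spiked standard looks fine.

Run unacidified, unfiltered early, middle and late supernatants on Tricine SDS-PAGE beside purified standards and an uninduced control. Within the linear range, divide micrograms of intact product by microliters of original supernatant loaded to get g/L. If HPLC agrees on those samples, use it. If it reads lower, judge your target by the gel.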